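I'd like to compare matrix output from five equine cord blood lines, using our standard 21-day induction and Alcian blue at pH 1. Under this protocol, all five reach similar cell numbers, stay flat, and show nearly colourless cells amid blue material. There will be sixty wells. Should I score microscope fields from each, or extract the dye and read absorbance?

Unequal growth is the usual worry, but your similar cell numbers dispose of that.

The subtler issue is letting all the bound dye speak for one material. That inflates the estimate whenever another part of the sample holds a substantial share. Some stromal lines do this, staining deeply inside their cells while making little cartilage, and for those you must judge location first and count only what lies outside.

Your cells, though, are nearly colourless in every line under this very protocol. With the stain overwhelmingly extracellular, the total already measures what you want, and field scoring would add labour for a coarser answer.

Go with extraction. Wash all wells alike, use the same extraction volume and time, and keep the readings within the instrument's linear range. Then subtract each line's uninduced control and compare the replicate means.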